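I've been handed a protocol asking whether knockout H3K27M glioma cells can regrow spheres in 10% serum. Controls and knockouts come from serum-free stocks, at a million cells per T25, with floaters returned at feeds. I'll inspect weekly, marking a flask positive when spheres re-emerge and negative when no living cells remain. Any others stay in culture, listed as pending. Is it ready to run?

Resistance acquired from earlier serum exposure would be most people's first thought, but these stocks are serum-free. What catches my eye is the yes-or-no scoring of struggling cells, where stragglers can be written off. Drug-treated Toxoplasma can be alive yet make no visible patches in host cells by counting day. Glioma controls can likewise look finished after a fortnight in serum and have spheres by week five.

That mistake needs a cutoff date on which living cultures are declared failures, and this protocol has none. A slow flask simply stays pending, while a negative one contains nothing that could recover. Delay can't be recorded as inability, so I'll run it, but since knockouts can live on as attached cells and stay pending for months, I'll report how long they remain sphere-free after the controls turn positive.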